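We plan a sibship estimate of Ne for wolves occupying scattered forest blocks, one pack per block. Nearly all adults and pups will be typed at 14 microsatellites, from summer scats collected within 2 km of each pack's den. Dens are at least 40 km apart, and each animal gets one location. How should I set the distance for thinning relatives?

With near-complete sampling, an exclusion radius can matter greatly, because enlarging it pulls other families into the filter. Widening it from 10 to 25 km can unexpectedly reduce wolf estimates by roughly 40%.

The cause is unknown, but any explanation needs the wider radius to remove additional animals. In your design, packmates are at most 4 km apart and all other pairs at least 36 km apart. Every cutoff from 10 to 25 km therefore selects exactly the same pairs, and comparing them would tell you nothing.

Take an ordinary territory-scale distance, such as 10 km, thin the first-degree pairs within it, and run COLONY as usual.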